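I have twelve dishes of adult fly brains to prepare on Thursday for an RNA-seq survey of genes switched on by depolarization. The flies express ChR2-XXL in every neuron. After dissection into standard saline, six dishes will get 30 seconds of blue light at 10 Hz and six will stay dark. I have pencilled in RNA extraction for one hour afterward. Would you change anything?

Most people would start with a one-hour collection, and here that is correct. The wait needs stretching to about 90 minutes when fly brains are stimulated with high KCl, which at an hour yields weak activity markers and mostly stress genes. You are driving firing with light, and that induces transcription well within an hour even in dissected brains. Go ahead on Thursday. Shield the dishes from stray light, lyse the lit and dark groups at 60 minutes, and confirm hr38 induction by qPCR before making libraries.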